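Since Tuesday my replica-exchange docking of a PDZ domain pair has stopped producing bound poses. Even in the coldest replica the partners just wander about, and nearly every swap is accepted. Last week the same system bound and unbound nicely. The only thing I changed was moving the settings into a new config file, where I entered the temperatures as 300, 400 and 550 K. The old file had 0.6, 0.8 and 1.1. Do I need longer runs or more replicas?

Neither. This looks like a units mix-up. Your old values were almost certainly kT in kcal/mol or score units, where 0.6 corresponds to about 300 K. Read as kT, 300 is 500 times too hot, so binding energy hardly matters and nearly every swap passes.

1. Put 0.6, 0.8 and 1.1 in the new config, and add a comment giving the units.
2. Start a short run from the original input, with no checkpoint, and check the temperatures in the log.
3. Confirm that bound poses return and swap acceptance drops to last week's level.

If they don't, diff the logged settings from both runs, since a mistyped key may have reverted to a default. Discard the runs since Tuesday, as they're too hot to reweight usefully.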